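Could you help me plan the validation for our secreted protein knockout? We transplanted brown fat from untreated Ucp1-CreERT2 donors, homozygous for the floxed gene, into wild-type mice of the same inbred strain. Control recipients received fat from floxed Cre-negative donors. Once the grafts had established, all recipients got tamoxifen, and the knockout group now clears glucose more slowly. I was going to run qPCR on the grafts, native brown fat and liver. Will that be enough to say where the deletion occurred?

Measure loss of the transcript in the grafts themselves, since that is the result your conclusion depends on. Your proposed panel is enough.

More would be needed if the mice receiving tamoxifen carried the driver throughout their bodies. In such animals, Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells despite normal target mRNA in hypothalamus, striatum and peripheral organs. That observation is only qualitative, but it is a reason to name the site and inspect a fluorescent reporter cross before selecting tissues. Your recipients, however, are wild type. Their own cells have neither Cre nor a floxed allele, so deletion is restricted to donor cells and you can validate as usual.

1. Confirm donor and recipient genotypes against your records.
2. Collect the grafts, native brown fat and liver at the same interval after tamoxifen in both groups. Trim away surrounding host tissue, whose intact gene could make deletion look less complete.
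3. Run qPCR with a primer inside the floxed exon, including controls without reverse transcriptase. Subtract a stable reference gene's Ct from the target Ct to get ΔCt, then subtract the control group's mean ΔCt to get ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).
4. Check that the protein is reduced in the grafts if you have a validated antibody. Some signal may remain from vessels and other cells that do not express Ucp1.
5. Compare graft weight and histology between groups, so that poor engraftment is not mistaken for an effect of the missing protein.
6. Read native brown fat and liver as measures of the host's response. Any expression change there would reflect regulation of an intact gene.

Treat each recipient as one replicate, accounting for any shared donors. If the grafts are comparably healthy and the transcript is depleted, report that deleting the gene in transplanted brown fat impaired glucose clearance.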